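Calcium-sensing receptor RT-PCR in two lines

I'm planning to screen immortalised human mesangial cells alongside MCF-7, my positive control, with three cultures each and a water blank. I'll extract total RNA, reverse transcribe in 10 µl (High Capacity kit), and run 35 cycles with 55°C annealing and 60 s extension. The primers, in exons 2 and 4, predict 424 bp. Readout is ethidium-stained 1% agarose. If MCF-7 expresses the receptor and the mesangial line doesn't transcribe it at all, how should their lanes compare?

A 424 bp product requires a template in which exons 2, 3 and 4 have been spliced together. If MCF-7 expresses the receptor, its RNA will supply that template as cDNA. Thirty-five cycles is normally enough to reveal even a modestly expressed transcript, and 60 s is ample extension for this length. A line that doesn't transcribe the gene supplies no such cDNA, however many cycles you run.

The mesangial cells do still carry the gene, so could genomic DNA in the total RNA give them a band anyway? To mislead you, it would have to yield a product close to 424 bp, as it would if both primers sat in one exon. Yours are separated by two introns, which put them kilobases apart in the genome. Such a product is unlikely to amplify with a 60 s extension, and any that did form would run far above the expected band. Genomic carryover therefore won't change the comparison.

A 1% gel is adequate for locating a 424 bp fragment against a ladder. You may see a faint, diffuse primer-dimer signal below roughly 100 bp, especially in reactions with no target, but it is easily distinguished from the product.

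All three MCF-7 lanes should show a band at 424 bp, while all three mesangial lanes should have no band at that position, just like the water blank.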